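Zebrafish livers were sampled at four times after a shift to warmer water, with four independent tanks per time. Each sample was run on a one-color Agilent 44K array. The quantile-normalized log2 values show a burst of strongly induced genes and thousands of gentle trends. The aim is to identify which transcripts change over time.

Each reading combines abundance, noise and an array-specific error that varies smoothly with brightness. Matching quantiles can leave such error when induction outweighs repression, and ANOVA then mistakes it for gentle time trends.

To expose it, let r be each probe's across-array mean, trimmed 25% per tail. For each array's readings x, graph M = x − r against A = (x + r)/2. Constant transcripts should center on zero, so a curved bulk suggests error.

Only constant transcripts measure that error without biological contamination, and since it largely preserves order, their ranks barely move. Starting from N noncontrol probes, remove the (N − 5000)/4 whose within-array ranks vary most across all sixteen arrays. Do this four times, ranking afresh to undo displacement by induced genes. Fit each array's lowess curve f(A), with span 0.25, to the survivors' M. Subtracting the interpolated f(A) from every reading gives the matrix to test.

This presumes many constant transcripts at every brightness. The method's evidence is from Affymetrix arrays, so verify that your graphs straighten and replicates tighten.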